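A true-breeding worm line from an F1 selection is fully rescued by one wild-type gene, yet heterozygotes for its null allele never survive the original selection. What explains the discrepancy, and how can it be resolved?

Most likely the mutation is recessive and became homozygous after the F1 was picked. Recovery from an F1 selection does not prove dominance, and both the rescue and the sensitive heterozygotes fit ordinary loss of function. These are the ways the founder could have survived.

1. A second mutation helped it. Two recessive mutations in one complex or pathway can give a phenotype when both are heterozygous, called nonallelic noncomplementation. Once yours is homozygous the partner is dispensable, and tends to be lost if its homozygotes are lethal or sterile. How often this happens is unknown, but suspect it if your selection is tight.
2. The founder escaped selection, or the survivor was really an F2. A heterozygote that lasts long enough to lay eggs produces one quarter homozygotes, which then take over under selection. Tight synchronization and scoring before reproduction prevent F2 carryover.
3. The line's allele is dominant negative. If the null you tested is a separate allele, it need not behave like yours. A poisoning product can act in heterozygotes yet be outcompeted by a multicopy rescue array. Suspect this with a missense change, and test it as a heterozygous knock-in.
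4. The founder already had two defective copies. An allele segregating in the starting stock could have been homozygous or paired with a new hit. Genotype the frozen parent and other isolates, since an identical lesion in independent lines points to a pre-existing variant.

The quickest test is to cross the line to the parent and put the cross progeny through the original selection, alongside the parent, the homozygous line, and null heterozygotes and homozygotes. Use fluorescently marked males so that self progeny cannot masquerade as resistant heterozygotes, and include enough parental animals to measure the escape rate.

If the line's heterozygotes die, null homozygotes survive, and about a quarter of F2s from unselected siblings survive, the allele is recessive, though a lost partner remains possible. Confirm the gene by failure to complement the null. If the line's heterozygotes survive, consider a dominant negative or a partner still present.

To find a partner, sequence the earliest unbackcrossed stock and the parent, keeping heterozygous calls even at low allele fractions. Test candidates by RNAi in wild type under selection, then compare double heterozygotes with each single heterozygote at the original dose. Score many animals, since survival may be weak, and keep lethal or sterile alleles balanced.

Should the results remain ambiguous, recreate the exact lesion in the parent by CRISPR and test one and two copies, which separates the allele from its background.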